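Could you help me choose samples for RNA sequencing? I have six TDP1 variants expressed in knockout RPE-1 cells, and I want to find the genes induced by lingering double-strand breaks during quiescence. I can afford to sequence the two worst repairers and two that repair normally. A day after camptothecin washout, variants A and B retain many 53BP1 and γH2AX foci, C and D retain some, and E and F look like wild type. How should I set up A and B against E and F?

Confirm those groups before making libraries, particularly E and F. Some genotypes lose foci while their breaks persist, and your two markers share a pathway, so they can vanish together. If E is such a line, your normal group could contain your worst repairer, and the contrast would no longer isolate lingering breaks.

1. Run neutral comets on all six variants, wild type and empty vector, at a dose giving clear, unsaturated tails. Collect untreated, washout and 24-hour serum-free recovery samples with vehicle controls, and stain foci alongside.
2. Score apoptotic-looking comets separately. In each of at least three independent experiments, subtract the control mean tail moment from the treated mean.
3. Rank by that excess at 24 hours, and divide it by the washout excess to report the fraction remaining.
4. Where foci and tails disagree, count chromosome fragments after premature chromosome condensation.

Sequence the two lines with the greatest excess against two that match wild type, if any do. Evidence for reversed rankings is limited to one cell background, so your original groups may hold, but the comets should decide.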